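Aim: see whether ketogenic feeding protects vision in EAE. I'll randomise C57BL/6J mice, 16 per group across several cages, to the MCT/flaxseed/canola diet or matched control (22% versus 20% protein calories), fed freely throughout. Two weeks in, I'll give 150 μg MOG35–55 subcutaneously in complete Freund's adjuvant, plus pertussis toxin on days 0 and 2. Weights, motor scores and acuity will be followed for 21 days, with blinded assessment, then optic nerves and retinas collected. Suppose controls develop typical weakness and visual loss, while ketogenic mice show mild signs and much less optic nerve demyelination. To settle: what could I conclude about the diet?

Randomisation, several cages, blinding and closely matched protein make diet the credible cause of the difference. Weights will show whether intake was grossly different.

The diet precedes immunisation, so could the model simply have failed to take? Both groups get the same strong induction, and typical disease in controls shows that it worked. Ketogenic mice still develop mild signs, which argues against a complete block of the anti-MOG response. Priming could be weaker, but that would itself be an effect of the diet and one route to preventing damage. It would matter for a claim of direct neuroprotection or treatment of established disease, whereas this design tests prevention.

Less demyelination gives tissue evidence alongside the motor scores, and the acuity measurements will show how much function is spared.

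Conclusion: this ketogenic diet, started two weeks before induction, reduces EAE severity and protects optic nerve myelin through day 21. If acuity is correspondingly preserved, it protects vision over that period too, whether by immune effects, neural effects or both.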